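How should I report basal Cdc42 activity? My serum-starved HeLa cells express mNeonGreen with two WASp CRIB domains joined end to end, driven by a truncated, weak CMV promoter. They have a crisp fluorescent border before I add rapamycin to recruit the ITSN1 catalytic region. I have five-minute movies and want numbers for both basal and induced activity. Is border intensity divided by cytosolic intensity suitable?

Don't score that border as basal activity. Two directly linked WASp CRIBs can localize to the plasma membrane in unstimulated HeLa cells, and a weak promoter doesn't prevent it. Doubling might strengthen weak phosphoinositide binding, but that explanation is untested, and the effect has only been described qualitatively for one construct.

You can check whether your border depends on the design. Make mNeonGreen–CRIB, CRIB–mNeonGreen–CRIB and dimericTomato–CRIB, then view each at rest next to free fluorescent protein. Keep those without a strong border. The latter two partly relieve prelocalization while outperforming a lone domain, and I'd try the Tomato version first.

Repeat your rapamycin movies at low expression. Report 100 × (1 − after/before) from background-subtracted cytosol, expecting something near 30% for the dimer, about twice the single-domain response. Your ratio then serves as confirmation, since it should increase. Include a membrane marker to catch shape changes, and run Rac and Rho activator controls before attributing the signal to Cdc42.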